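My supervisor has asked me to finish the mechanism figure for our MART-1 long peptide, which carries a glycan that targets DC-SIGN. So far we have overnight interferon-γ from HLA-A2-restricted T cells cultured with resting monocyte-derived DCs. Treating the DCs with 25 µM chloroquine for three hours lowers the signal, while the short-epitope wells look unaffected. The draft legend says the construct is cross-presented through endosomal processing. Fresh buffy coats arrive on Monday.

Signing off that legend could credit acidification with an effect that really comes from having less HLA-A2. This chloroquine treatment can deplete the surface molecule without denting the epitope control, probably because plentiful peptide still drives T cells to their ceiling. There is little evidence on how much that matters, so I'll check it here.

First, every inhibitor gets a sister well for HLA-A2 and viability staining, with identical concentration, timing and stimulation. For each donor I'll subtract background and express the drug signal as a fraction of vehicle. Everything else hangs on this number.

Second, I'll titrate the short epitope down to the response our construct gives and compare drug with vehicle at that point. If this and the stain both hold up, I can largely stop worrying. If HLA-A2 drops, the legend must say that chloroquine inhibits but that we can't separate processing from MHC-I supply. More donors won't fix that, and switching to bafilomycin would mean repeating the checks.

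Third, I'll build the mechanism on drugs that pass. My candidates are epoxomicin (0.25 µM), MG132 (10 µM) and a cathepsin S inhibitor (5 µM), added half an hour early and kept in for the three-hour pulse. If both proteasome drugs inhibit, I'll test the cytosolic interpretation by blocking TAP.

Fourth, the whole panel needs a resting arm and an arm receiving 100 ng/ml LPS at the same moment as antigen. TLR4 signalling can bring in proteasome dependence, though I can't assume it will for a glycan-targeted peptide. I won't mature the cells overnight, as I'd expect to lose most of their DC-SIGN.

Finally, I'll read CD107a/b after 45 minutes of coculture, straight after washout, because reversible drugs wear off. I'll keep overnight interferon-γ too, since an LPS boost may show only there. The figure will give one conclusion for each arm.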